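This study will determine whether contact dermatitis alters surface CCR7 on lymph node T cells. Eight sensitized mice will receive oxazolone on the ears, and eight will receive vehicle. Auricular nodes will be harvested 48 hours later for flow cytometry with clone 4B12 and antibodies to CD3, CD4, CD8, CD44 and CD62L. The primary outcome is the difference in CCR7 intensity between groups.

Inflammation may change nodal chemokine levels, and receptor-bound CCL19 can interfere with 4B12. A single direct stain therefore cannot separate reduced expression from increased occupancy. The primary comparison will be made both with and without ligand removal.

Validation will come first, as the evidence for this interference is narrow and has not been consistently reproduced. Control cells will be loaded with CCL19 on ice to see whether staining declines. If it does not, direct staining will suffice. If it does, we will evaluate 15–60 second exposures to ice-cold 0.2 M acetic acid containing 0.5 M NaCl. We will adopt the shortest that reverses the decline without compromising viability, lineage markers or the CCR7 signal of unloaded cells.

Fresh suspensions will remain cold to limit ligand dissociation and receptor recycling. Cells from all sixteen mice will be divided into acid and mock aliquots. Treatment will precede antibody addition and end with immediate neutralization in excess cold buffered medium, followed by two washes. All aliquots will receive identical staining with viability dye, in the cold where signal allows, and each will have a fluorescence-minus-one control.

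For each matched live T-cell subset, S will be defined as median fluorescence minus background. We will report S(mock), S(acid) and an approximate masked fraction, 1 − S(mock)/S(acid), for every mouse. A group-by-wash interaction, with aliquots paired by mouse, will test whether stripping changes the group difference.

Interpretation will follow three rules:

- A rise in the dimmer group to the other group's washed level will be considered consistent with receptor occupancy.
- A gap that closes through loss of control signal will be treated as suspected acid damage.
- A gap that persists will prompt permeabilized staining and Ccr7 mRNA measurement, since internalization or reduced synthesis may coexist with masking.

Nodal CCL19 will be assayed to corroborate the cause. Any claim of retention will additionally require T-cell counts in nodes and ear skin, or a direct measure of egress.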